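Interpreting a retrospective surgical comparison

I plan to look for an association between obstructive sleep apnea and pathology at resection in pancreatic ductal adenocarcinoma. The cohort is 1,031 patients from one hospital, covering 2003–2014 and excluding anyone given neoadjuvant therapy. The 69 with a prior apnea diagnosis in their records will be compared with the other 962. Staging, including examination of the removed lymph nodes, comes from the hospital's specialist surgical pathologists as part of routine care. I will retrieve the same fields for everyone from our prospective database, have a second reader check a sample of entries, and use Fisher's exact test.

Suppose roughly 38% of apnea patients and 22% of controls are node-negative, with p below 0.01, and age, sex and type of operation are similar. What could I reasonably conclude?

You could conclude that, among patients resected without neoadjuvant therapy at your hospital, diagnosed sleep apnea is associated with node-negative disease. The difference is about 16 percentage points, or 1.7 times the proportion in controls.

Fisher's test suits these counts, chance is an unlikely explanation, and both groups were staged through the same routine process. Undiagnosed apnea among controls would tend to shrink the contrast. Similar age, sex and operation type make those factors unlikely explanations too.

This does not establish that apnea limits nodal spread, since body weight or earlier detection through more frequent medical care could contribute. Report it as an association in resected patients, with its confidence interval.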